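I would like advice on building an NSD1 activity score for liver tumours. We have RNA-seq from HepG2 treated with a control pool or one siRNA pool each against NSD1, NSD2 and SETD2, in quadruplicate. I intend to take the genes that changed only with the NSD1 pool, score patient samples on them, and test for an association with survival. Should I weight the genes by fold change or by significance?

Neither weighting will help unless those cells had NSD1 to lose. Its transcript is nearly missing from HepG2, at no more than about one hundredth of TBP. Your list probably reflects off-target silencing and noise, and selecting genes unique to one pool favours that pool's artefacts. Such a score could still track survival, for instance through proliferation genes.

Go back to your four control libraries. For each enzyme and TBP, calculate 1,000,000 × gene abundance / summed protein-coding abundance. A result under about 1 is suspect, whatever its percentile rank. Cross-check an independent dataset. Then examine the stock you transfected by RT-qPCR, including a control without reverse transcriptase, and by western blot next to an NSD1-positive line. Published HepG2 phenotypes cannot answer this for your cells.

If NSD1 is undetectable, abandon this list. Derive another in a liver line with verified expression, since other lines need not share the deficiency. If a correctly sized protein disappears with the siRNA, validate the key genes with independent siRNAs or rescue before scoring patients.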